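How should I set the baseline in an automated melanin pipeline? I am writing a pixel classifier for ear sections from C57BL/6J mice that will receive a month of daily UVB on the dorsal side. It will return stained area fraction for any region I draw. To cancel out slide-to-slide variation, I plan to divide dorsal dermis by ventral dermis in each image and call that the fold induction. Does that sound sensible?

Best answer: Your denominator responds to the treatment. With repeated dorsal UVB in these mice, the shaded dermis ends up with a lower melanin fraction than it has in unirradiated animals, while the exposed dermis goes up. Your ratio will therefore overstate induction, however good the classifier is.

Get the baseline from matched mice that are depilated and anaesthetised but never irradiated, and stain them in the same batch. Export dermis and epidermis separately for each face. Compare dorsal with control dorsal and ventral with control ventral, and compare the two-face sums before reporting any overall gain.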